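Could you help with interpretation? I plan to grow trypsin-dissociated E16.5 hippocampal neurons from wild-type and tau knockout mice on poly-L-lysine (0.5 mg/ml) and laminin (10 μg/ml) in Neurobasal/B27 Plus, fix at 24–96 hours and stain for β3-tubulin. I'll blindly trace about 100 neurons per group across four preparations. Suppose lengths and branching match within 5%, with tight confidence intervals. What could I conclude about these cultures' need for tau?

The main question is whether the assay could reveal a growth defect. Hippocampal axons extend at very roughly 50–100 µm per day, reaching a few hundred micrometres by 96 hours while still growing. A 20% slowing, or a half-day delay, would cost tens of micrometres, against a 5% margin of about 10–20 µm. Length is therefore unlikely to plateau and hide a defect, and the 24-hour samples should reveal an early lag that later closes.

Laminin deserves thought because it accelerates axon growth and could favour tau-independent support, for example through MAP1B. At 10 µg/ml, it supplies roughly 1–2 µg/cm², enough for substantial coverage, so its effect could well exceed 5%. However, both genotypes receive the same coating, and it is part of the cultures being asked about. If it makes tau unnecessary, that is a real property of these cultures. A poly-L-lysine-only comparison would be needed only to extend the claim to that surface.

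With intervals that reflect the four preparations, the supported conclusion is that these neurons do not need tau for normal neurite length and branching over 24–96 hours on poly-L-lysine and laminin in this medium. Because the knockout is lifelong, this leaves room for compensation by other proteins and does not predict the effect of acute tau removal.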